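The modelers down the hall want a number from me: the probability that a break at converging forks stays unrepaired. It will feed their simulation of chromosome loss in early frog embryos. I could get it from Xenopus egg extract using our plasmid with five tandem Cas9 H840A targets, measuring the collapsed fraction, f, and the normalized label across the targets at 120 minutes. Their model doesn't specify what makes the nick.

Measured completion in this extract depends on how the nicks are made. Five H840A targets give none detectable, one gives some with wide scatter, and five enzyme-free nicks protected by Tet repressor give control-level synthesis. The array alone could have me telling the modelers that every break is permanent.

I'll run one target beside it several times, with nuclease-dead controls, and compare signal above the no-repair level of 1 − f/2, adjusted for replication efficiency. If the array repairs less per collapse, I'll derive their parameter from protected nicks and label it a plasmid estimate.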